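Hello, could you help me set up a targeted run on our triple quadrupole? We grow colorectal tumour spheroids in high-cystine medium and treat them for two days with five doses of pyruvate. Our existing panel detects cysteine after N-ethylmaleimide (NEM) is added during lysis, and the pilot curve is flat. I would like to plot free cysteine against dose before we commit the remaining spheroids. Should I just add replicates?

Change the extraction and the targets first. On any instrument, NEM captures cysteine released from its reversible pyruvate adduct, which can flatten a real response.

Lyse washed spheroids in 80% methanol with no NEM. Track 1DC and 3GC, the permanent products of cysteine reacting with triose phosphates inside cells. Tune transitions from precursor m/z 194.0 using standards, and separate the isomers by HILIC. Normalise to labelled standards and cell volume, then plot fold change against dose. Rule out shifts in triose phosphates or export. These surrogates need validating in spheroids, so confirm that they follow cystine supply.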